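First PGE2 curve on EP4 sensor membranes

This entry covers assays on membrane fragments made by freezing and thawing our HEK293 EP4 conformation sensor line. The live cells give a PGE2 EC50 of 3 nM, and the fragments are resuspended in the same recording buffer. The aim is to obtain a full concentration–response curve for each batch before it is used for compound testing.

1. Plan for an EC50 of 30 to 90 nM. Prostanoid receptors often lose affinity in broken cells, so allow 10 to 30 times the cellular value. Neither matched buffer nor an unamplified sensor protects against this.
2. If material allows, add 30 nM PGE2 to one sample, followed by a saturating dose. Divide the first response by the final response to get f. For a Hill slope of one, EC50 = 30 nM × (1 − f)/f, which tells you whether to recentre.
3. Run 1, 3, 10, 30, 100, 300, 1,000 and 3,000 nM. This reaches about 97% of maximum after a 30-fold shift, whereas a series centred on 3 nM may miss the plateau.
4. Include live cells on the same day. Results from other labs are mixed, so you must measure the shift in your own batch.
5. Inspect raw baselines and confirm saturation before normalizing. A flat trace could mean an already active sensor, which more agonist may not rescue.
6. Record the preparation beside every EC50, because the values may not be interchangeable.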